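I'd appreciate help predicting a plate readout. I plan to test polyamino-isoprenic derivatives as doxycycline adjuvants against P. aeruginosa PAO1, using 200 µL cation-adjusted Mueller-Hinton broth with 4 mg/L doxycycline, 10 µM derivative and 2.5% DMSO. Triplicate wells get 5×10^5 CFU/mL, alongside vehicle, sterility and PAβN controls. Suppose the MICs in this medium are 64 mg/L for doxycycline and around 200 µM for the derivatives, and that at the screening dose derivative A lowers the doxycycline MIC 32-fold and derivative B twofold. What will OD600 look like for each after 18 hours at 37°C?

I picture a PAO1 cell entering the well and meeting doxycycline at one-sixteenth of its MIC, which its outer membrane and efflux pumps handle easily. With A present, the MIC falls to 2 mg/L, so the cell faces twice the inhibitory concentration and translation stalls. Even a doubling or two while drug accumulates would leave the culture far below visible turbidity. With B, the MIC is 32 mg/L, eight times the dose, so the cell keeps dividing and has 18 hours to make up any lag.

Could the derivative itself stop that cell by damaging its membranes? At 10 µM it is at one-twentieth of its own MIC in this medium, so that is very unlikely to explain a clear well. The 2.5% DMSO might slow growth slightly, but PAO1 tolerates it and the vehicle wells account for it.

I expect A wells to stay clear, with OD600 near the sterility blank, roughly 0.04 to 0.06, reflecting real sensitisation to doxycycline. B wells should be turbid, at or somewhat below the vehicle control, roughly 0.5 to 1 or more depending on the reader. A will score as a hit, while B's twofold effect will score as negative.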